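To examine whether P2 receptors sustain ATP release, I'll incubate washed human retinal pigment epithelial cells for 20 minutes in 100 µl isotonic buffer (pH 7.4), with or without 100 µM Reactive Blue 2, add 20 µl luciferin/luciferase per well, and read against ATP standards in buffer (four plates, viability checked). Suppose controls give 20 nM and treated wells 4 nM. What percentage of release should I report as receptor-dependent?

The arithmetic gives an 80% fall, but it assumes that ATP produces the same light in treated wells as in the buffer standards. Reactive Blue 2 is still present during the reading, at about 83 µM after reagent addition. This sulfonated anthraquinone dye binds nucleotide sites on many proteins and inhibits firefly luciferase at micromolar concentrations. A half-inhibitory concentration of roughly 20 µM would suffice to turn an unchanged 20 nM into an apparent 4 nM, so inhibition could readily explain the whole result. The dye also absorbs some of luciferase's yellow-green emission, plausibly removing a further few tens of percent. Dye-free standards correct for neither effect, and normal viability cannot reveal them.

Reactive Blue 2 also inhibits ectonucleotidases. That would preserve extracellular ATP and could conceal a real reduction in release, so even a correctly measured concentration would not translate directly into a secretion rate. Washing and pipetting release some ATP mechanically, but both groups receive that handling, making it an unlikely source of a fivefold difference.

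No receptor-dependent percentage should be reported from these readings. Much or all of the apparent 80% reduction is likely to be suppression of the assay. ATP standards should be prepared with the same final dye concentration, volume and plate, and dye should also be added to untreated, cell-free supernatant immediately before reading. If that sample falls from 20 to about 4 nM, interference accounts for the result. If enough sensitivity remains, treated wells can be recalculated against the matched curve or internal ATP spikes. Any remaining decrease should be confirmed by receptor knockdown or a selective antagonist shown to spare luciferase and ATP breakdown before it is attributed to P2 receptors.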